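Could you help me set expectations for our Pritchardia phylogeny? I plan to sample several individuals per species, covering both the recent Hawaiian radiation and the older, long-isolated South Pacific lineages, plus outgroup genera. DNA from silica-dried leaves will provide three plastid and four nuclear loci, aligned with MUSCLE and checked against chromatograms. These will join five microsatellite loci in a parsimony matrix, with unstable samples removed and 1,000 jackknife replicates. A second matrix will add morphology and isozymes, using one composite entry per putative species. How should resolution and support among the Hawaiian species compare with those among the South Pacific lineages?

I start from what jackknife support needs, which is several consistent characters on a branch. Palms accumulate substitutions slowly, so seven sequence loci should record few changes between rapid Hawaiian splits. Long-isolated South Pacific lineages have had more time to acquire their own.

Could handling distort that contrast? Silica drying can leave fragmented DNA, and extraction can carry over leaf phenolics, but those mainly cause failed PCRs. Polymerase errors are mostly isolated changes that parsimony ignores, and chromatogram checks catch miscalls. MUSCLE can misplace gaps around repeats, though such similar sequences should align easily. Removing unstable samples raises support and may discard hybrids, so I would report the tree both ways. None of these seems likely to supply or erase enough shared characters to reverse the contrast.

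I take incomplete lineage sorting more seriously, because concatenation treats the loci as having one history, and the three linked plastid loci could reinforce a misleading one. That might give an occasional well-supported wrong clade. However, sorting is least complete across the short Hawaiian branches, where conflict should mostly lower support further.

I also wonder about the added characters. Microsatellite alleles can converge in size between old lineages, but five loci are unlikely to overwhelm their sequence differences. Morphology and isozymes may add some resolution, although composite entries hide variation within species and cannot test whether those species are monophyletic.

I would expect better resolution and support for the South Pacific lineages, though not necessarily at every node connecting them, and a supported Hawaiian clade containing polytomies and many weak branches. A few distinctive Hawaiian species or small groups may hold together, while many will not emerge as monophyletic. The second matrix may improve matters modestly without closing the gap.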